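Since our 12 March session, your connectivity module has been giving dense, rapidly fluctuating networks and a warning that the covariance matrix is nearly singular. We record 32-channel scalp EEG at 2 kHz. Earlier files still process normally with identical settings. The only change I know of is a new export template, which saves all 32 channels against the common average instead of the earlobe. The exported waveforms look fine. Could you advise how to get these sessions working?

The new average reference is almost certainly responsible. It makes the 32 channels sum to zero at every sample, leaving only 31 independent signals. The waveforms look normal, but the covariance matrix cannot be inverted reliably, so the connectivity estimates become unstable.

Any of these should fix it, in order of preference:

- Re-export the original recordings with the earlobe template, which keeps them comparable with your earlier sessions.
- If the earlobe is among the exported channels, subtract it from the others and remove the resulting flat channel.
- If you only have averaged scalp channels, drop one before fitting and do not average again. Process the earlier sessions identically, dropping the same channel, because the reference affects connectivity.

To confirm, calculate the covariance eigenvalues of an affected file. One should be vastly smaller than the rest, although rounding may keep it above zero. Applying an average reference to an older, working file should also reproduce the warning.

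If the warning persists, or several eigenvalues are near zero, check whether the template also interpolates bad channels or removes ICA components, since both reduce the rank further. Export without those steps and omit the bad channels.

Please rerun everything exported with the new template, as those networks are unreliable. Extra regularisation might silence the warning, but would not make them comparable with your earlier results.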